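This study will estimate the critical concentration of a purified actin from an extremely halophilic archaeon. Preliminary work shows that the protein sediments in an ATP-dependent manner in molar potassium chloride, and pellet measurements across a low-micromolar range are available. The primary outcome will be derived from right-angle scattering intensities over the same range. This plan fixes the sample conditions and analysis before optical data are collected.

Flat scattering will not be interpreted as failure to assemble, because such actins can sediment yet remain optically undetectable without crowding. Unless a pilot scatters clearly without it, reactions will contain PEG 8000, initially 17.6%, adjusted until ATP samples stand well above ADP controls. Endpoints will be read after three hours at 37 °C and rechecked for stability.

We will subtract PEG blanks and fit I = b + m·max(0, C − Cc) against total protein C. Because support comes from one homolog and crowding may shift Cc, we will report this apparent value alongside the PEG-free pelleting estimate.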